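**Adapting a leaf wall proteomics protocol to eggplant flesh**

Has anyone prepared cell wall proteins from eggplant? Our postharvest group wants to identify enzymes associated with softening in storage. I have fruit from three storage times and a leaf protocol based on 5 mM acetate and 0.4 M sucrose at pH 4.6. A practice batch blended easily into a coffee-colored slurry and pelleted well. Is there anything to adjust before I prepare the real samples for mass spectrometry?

Most people would add DTT and count on a desalting column to remove that color. However, the color probably comes from oxidized phenolics, which can become attached to proteins and travel through gel filtration with them.

DTT is also a weak defense here. Its reactive thiolate fraction is 1/(1 + 10^(pKa − pH)), which comes to about 1 in 40,000 for a pKa of 9.2 at your pH. The phosphine reductant TCEP still functions there.

Start again with intact fruit. Suspend about 1% polyvinylpolypyrrolidone in your buffer, and at the last moment add 10 mM TCEP, 20 mM DTT and protease inhibitors. Titrate back to 4.6, as TCEP hydrochloride is strongly acidifying. Only then cut the flesh straight into the cold mixture and blend it.

This recipe comes from the liverwort Marchantia, and neither the best dose nor its transfer to eggplant is established. Split a spare fruit between buffers with and without TCEP, and look for a paler extract with well-defined SDS-PAGE bands. That will tell you more than a total phenolics assay would.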